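Where does a wrong assumption go once the software has run? In animal tracking, a model that expects Gaussian variation has no room for occasional extreme frames. It explains each one as a switch in behaviour, so long bouts of roaming come out chopped into short ones.

In dengue diagnosis, some prevalence estimators assume that cases, and likewise non-cases, have the same blood results at every site. They can overshoot, probably by reading other site differences as disease. Both methods deposit the error in the answer being sought.

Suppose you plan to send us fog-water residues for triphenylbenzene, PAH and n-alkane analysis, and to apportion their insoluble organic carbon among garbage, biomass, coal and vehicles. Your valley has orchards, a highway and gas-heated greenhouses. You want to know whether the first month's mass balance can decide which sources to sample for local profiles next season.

It can only rank the sources that you offer it. Your imposed assumption is that the greenhouses emit nothing, and garbage carbon is exposed to the consequences just as bouts and prevalence are. Those cases don't give the direction, but in airborne particles garbage goes up, probably by acquiring PAHs from gas. If fog behaves similarly, you could spend next season on the wrong source.

Measuring triphenylbenzene does not lock the garbage estimate. The scant aerosol evidence is that an omitted gas source of 1–2% of organic carbon can inflate it by about half and eat into unapportioned carbon, while χ² scarcely changes. Add gas to the base run now, then withdraw it with all other settings fixed. Schedule from the ranking that includes gas, and if the order changes between runs, sample the greenhouse flues too.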